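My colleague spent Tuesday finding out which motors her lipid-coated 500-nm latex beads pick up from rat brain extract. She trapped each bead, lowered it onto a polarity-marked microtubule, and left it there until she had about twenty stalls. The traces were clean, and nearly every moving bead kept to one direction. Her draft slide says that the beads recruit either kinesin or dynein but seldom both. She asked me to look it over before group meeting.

Retest each bead in fresh orientations before assigning it a motor type. Less than a tenth of the surface of a bead this size is within a motor's reach of the microtubule, and attached motors and the coverslip probably keep it from turning. Her twenty stalls therefore amount to one look at one patch. A fluid coating is no guarantee of wider sampling, because motors can diffuse out of that patch much faster than they bind. The mechanism is not settled, but she can check directly whether her beads reverse.

She should keep the diameter constant, since larger beads reverse more readily by themselves, and proceed as follows.

1. Allow about 45 seconds for activity on a polarity-marked microtubule, and note the direction of several stalls.
2. Raise the bead clear of the microtubule and coverslip.
3. Turn the trap off briefly, watching the bead as it tumbles.
4. Catch it and record again on the same microtubule.
5. Repeat, scoring "both" once it has clearly stalled each way.

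To decide when to stop, she should estimate p as the plus-ward share of one-way first placements. For similar beads and independent placements, the chance of missing a motor after n active placements is pⁿ + (1−p)ⁿ. Getting below 5% takes six placements at p = 0.5 and fourteen at p = 0.2. If all beads carry both motors, a fraction 2p(1−p) should reverse on the first retest, whereas separate populations should never reverse.

Finally, she should inhibit dynein with ciliobrevin. Hidden kinesin should turn motion plus-ward without reducing the motile fraction. She should tug any arrested bead with the trap, because one locked to the microtubule cannot show that a motor is absent. For now, her slide should report only the direction during one placement.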